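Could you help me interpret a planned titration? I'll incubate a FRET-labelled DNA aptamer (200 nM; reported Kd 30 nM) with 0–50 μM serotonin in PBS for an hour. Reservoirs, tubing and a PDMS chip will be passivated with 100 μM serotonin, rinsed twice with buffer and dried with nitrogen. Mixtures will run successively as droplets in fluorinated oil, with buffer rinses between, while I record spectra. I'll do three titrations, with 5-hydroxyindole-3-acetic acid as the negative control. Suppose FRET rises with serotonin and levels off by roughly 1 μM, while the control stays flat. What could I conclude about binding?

Let's follow one aptamer molecule. It spends an hour in PBS with serotonin, which should be ample for equilibration. It then passes through a reservoir and tubing, enters a droplet and reaches the detector. We need its occupancy there to reflect the mixture we made.

On the way, it touches surfaces that have seen 100 μM serotonin. Could it pick up leftover ligand? A residue equal to just 0.1% of that concentration would add 100 nM and occupy roughly 40% of the aptamers, so small amounts matter. However, serotonin is mostly protonated and hydrophilic in PBS, so it should rinse away reasonably well and partition little into PDMS or fluorinated oil. Once in a droplet, our aptamer is also separated from the walls. Heavy contamination would saturate the blank and erase the rise we see. A smaller residue could shift the midpoint, which we can check by comparing on-chip blanks, before and after the series, with aptamer that never met those surfaces.

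Our molecule also competes with its neighbours for ligand. With 200 nM aptamer and a Kd of 30 nM, much of the early serotonin is bound, so free and added concentrations differ substantially. For one-to-one binding, we expect half occupancy at 130 nM added serotonin and about 96% occupancy at 1 μM. That fits the plateau, but a much tighter aptamer would give a similar curve, with its midpoint near 100 nM.

We can therefore conclude that serotonin binds saturably and changes the aptamer's conformation, with selectivity over 5-hydroxyindole-3-acetic acid across the tested range. The result is consistent with the reported affinity, although the midpoint is not the Kd. We should fit the quadratic binding equation, and for a precise Kd, repeat with roughly 10 nM aptamer or less if the signal allows.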